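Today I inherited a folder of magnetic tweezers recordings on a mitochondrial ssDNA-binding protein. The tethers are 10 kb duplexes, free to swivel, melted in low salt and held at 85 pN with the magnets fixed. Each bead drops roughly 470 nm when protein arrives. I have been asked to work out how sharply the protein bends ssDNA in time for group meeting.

Where is the other strand? It is probably still attached and slack. If the protein couples the strands, each carries 42.5 pN, and the bead drops without any bending. Magnets change nothing about that.

From the bare ssDNA extension curve x(F), I need x(85) − x(42.5). That is about 0.05 nm/nt, or 500 nm here, enough to explain everything.

A match isn't proof, so I'll request tethers anchored through one strand, digest the complement, and repeat at equal force, buffer and occupancy. I'll model bending only from the shortening that survives.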